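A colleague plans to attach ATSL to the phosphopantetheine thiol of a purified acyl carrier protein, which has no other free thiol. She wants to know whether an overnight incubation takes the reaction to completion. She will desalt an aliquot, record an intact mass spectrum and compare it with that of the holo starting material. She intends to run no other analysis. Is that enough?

Yes. Mass spectrometry falls short when an ATSL sample must serve as the NMR reference for paramagnetic relaxation enhancements. On the arm of the carrier protein mACP9, ATSL doubles several amide peaks despite giving one species by mass, so that reference is made by reducing the MTSL sample with ascorbate.

Her question, however, concerns only covalent attachment, and all forms with the adduct's mass count as labelled. She should proceed as planned and call the reaction complete when the holo species has given way to the expected adduct.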